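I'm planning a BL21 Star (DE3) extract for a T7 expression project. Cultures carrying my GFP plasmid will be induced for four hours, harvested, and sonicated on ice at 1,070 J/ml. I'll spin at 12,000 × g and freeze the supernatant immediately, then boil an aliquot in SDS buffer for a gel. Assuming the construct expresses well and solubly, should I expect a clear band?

Yes. Heavy lysis followed by immediate freezing does resemble a known trap, in which driving a preparation harder leaves it less productive. In cell-free expression, this strain's extract works well frozen directly after about 540 J/ml. At your energy it loses activity, possibly through released debris and nucleic acids, and benefits from an hour at 37°C and a second spin.

However, that penalty applies only when the extract has to transcribe and translate something after lysis. Your GFP will be made in living cells before the probe touches them, and the gel needs no working machinery at all.

You therefore have no reason to match a warm incubation to your sonication dose. Keep the lysate cold, spin, freeze, and boil your sample as usual.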